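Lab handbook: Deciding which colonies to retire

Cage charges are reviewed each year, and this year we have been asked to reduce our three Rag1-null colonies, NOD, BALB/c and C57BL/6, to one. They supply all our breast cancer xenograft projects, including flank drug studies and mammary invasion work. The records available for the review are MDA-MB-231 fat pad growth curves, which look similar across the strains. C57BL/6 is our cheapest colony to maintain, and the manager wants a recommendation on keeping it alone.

Compare the strains in both the flank and the fat pad before retiring any colony. Similar fat pad curves apply only to that site, dose and time. The same cells can grow much less well in C57BL/6 than in NOD under the skin, so choosing from these records could leave the drug studies with a poor host.

1. List the lines and sites that each project uses, because the remaining colony must serve them all.
2. Run a pilot at both sites to choose timing and animal numbers. Evidence that the fat pad hides strain differences rests on one line, with sex and surgery also differing between sites, so we need our own estimate.
3. Within every strain, allocate mice at random to flank or fourth fat pad. Keep both arms, because old records are not matched controls and the flank can also miss host effects, such as that of a stromal gene.
4. Hold sex, age and cell preparation constant so that the sites are comparable. Begin with 2.5 million cells in 100 µL of PBS. Add Matrigel only if engraftment demands it, as it might blur host differences.
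5. Track length × width²/2 for four weeks. Make the site comparison at about day 21, since tumors beyond roughly 500 mm³ ulcerate and become necrotic.
6. Analyze log volume with strain, site, time, their interactions and a random mouse effect. Test strain by site directly, and tabulate strain ratios with confidence intervals per site, because an average could obscure poor flank growth.
7. Confirm that NOD outgrows C57BL/6 in the flank. If it does not, examine the assay's sensitivity before trusting other similarities.
8. Let cost decide only among strains that perform adequately at every site we use. Until then, keep all three and start flank studies in NOD, the likeliest host to give robust growth.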